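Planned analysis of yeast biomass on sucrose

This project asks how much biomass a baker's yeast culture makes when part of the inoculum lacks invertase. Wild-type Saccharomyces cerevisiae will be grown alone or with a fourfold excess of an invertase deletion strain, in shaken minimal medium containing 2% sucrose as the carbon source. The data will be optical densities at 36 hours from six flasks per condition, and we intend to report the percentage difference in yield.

Each reading arises from producers splitting sucrose outside the cell membrane and both strains growing on the released sugars until sampling. A low value at 36 hours could therefore represent either a finished, smaller crop or an unfinished one.

In Bacillus subtilis feeding on albumin, protease non-producers lower fixed-time yield, and a large majority can stall growth. Whether that loss lasts remains open. Laboratories also get differing results, with some enzyme-sharing mixtures catching up or surpassing pure producers, so we will check the effect in yeast.

After confirming that the deletion strain needs its partner in this medium, we will keep producer inoculum and volume fixed and add 0, 0.25, 1 or 4 mutants per producer. These 0, 20, 50 and 80% mixtures will be replicated on high and low sucrose, with glucose controls to flag antagonism or setup errors. We will follow every flask until it levels off, keeping flat ones long after pure producers finish.

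If mixtures keep pace, the original ratio stands, and if they catch up, we will sample later. We will report reduced yield only for mixtures that stay low.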